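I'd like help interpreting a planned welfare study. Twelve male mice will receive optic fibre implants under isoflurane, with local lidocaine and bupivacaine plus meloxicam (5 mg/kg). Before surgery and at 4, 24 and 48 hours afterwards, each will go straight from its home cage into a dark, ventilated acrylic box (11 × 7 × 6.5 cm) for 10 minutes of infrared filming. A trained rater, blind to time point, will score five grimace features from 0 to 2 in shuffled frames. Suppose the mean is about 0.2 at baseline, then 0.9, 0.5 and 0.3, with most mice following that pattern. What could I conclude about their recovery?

If this curve misled you despite blinding and shuffling, the cause would be something that changes the faces themselves over time. Habituation to the box is one candidate, since session number tracks recovery. However, the first exposure, when novelty is greatest, scores only 0.2. That leaves little box-related grimacing to lose, compared with the 0.6 decline after surgery, and habituation cannot explain the initial rise. Sensitisation would have to appear and fade within three brief sessions, which is much less plausible than surgical pain.

The other candidate is anaesthetic after-effects or drowsiness, which can narrow the eyes. Isoflurane clears quickly, so it might contribute a little at 4 hours but is unlikely to explain a 0.7 rise or the elevation at 24 hours. Exclude frames showing sleep or grooming.

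You could reasonably conclude that the mice experienced postoperative pain or discomfort despite this analgesia, highest at 4 hours among the times sampled, reduced at 24 hours and close to baseline by 48 hours. That supports reviewing pain relief for the first day. It doesn't establish the exact peak or complete recovery, because grimacing can subside before tenderness and healing resolve.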